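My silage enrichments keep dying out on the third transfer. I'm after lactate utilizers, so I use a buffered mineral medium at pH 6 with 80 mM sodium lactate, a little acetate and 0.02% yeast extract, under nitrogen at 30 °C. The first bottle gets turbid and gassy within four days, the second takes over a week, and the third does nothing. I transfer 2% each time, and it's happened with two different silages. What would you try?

I'd restart with more acetate and a richer supplement, because this pattern suggests you're diluting out something the silage supplied. By the third bottle, only 0.04% of the first remains. These are the suspects, likeliest first:

1. Acetate or growth factors are running short. Silage lactate fermenters such as Clostridium tyrobutyricum consume acetate while making butyrate. Use 30 to 40 mM acetate, 0.1% yeast extract, trace elements and vitamins, including biotin and p-aminobenzoate.

2. The medium isn't reduced enough. Silage and its microbes scavenge oxygen in the first bottle, but nitrogen alone may not suffice later. Add 0.5 g/L cysteine, with resazurin as an indicator.

3. They need CO2, which small inocula struggle to build up. Use 80:20 N2/CO2 with about 5 mM bicarbonate and recheck the pH.

4. You're transferring too late, after cells have sporulated or died. Move 10% while gas is still being produced.

Inoculate from an active first bottle into medium with all these fixes, alongside bottles omitting one each, and carry them through three transfers. If all fail, add 5 to 10% sterile silage extract or use Bryant and Burkey broth to obtain isolates.

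Check that lactate actually disappears in the first bottle, since residual silage sugars also give gas and turbidity. Vent regularly, because 80 mM lactate can generate considerable pressure.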